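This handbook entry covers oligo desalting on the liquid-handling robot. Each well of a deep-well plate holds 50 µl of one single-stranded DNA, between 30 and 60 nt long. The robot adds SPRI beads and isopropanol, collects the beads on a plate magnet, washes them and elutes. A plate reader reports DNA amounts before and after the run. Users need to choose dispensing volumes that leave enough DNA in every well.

Each well's yield reflects how much DNA left solution, and shorter strands need more alcohol to do so.

1. Group wells by length, because half recovery at 7.5% PEG requires roughly 39% isopropanol for 58 nt, 48% for 37 nt and 53% for 30 nt. A plate-wide 41% discards about nine-tenths of a 37-mer.
2. From 37 nt upward, dispense 163 µl of beads (20% PEG, 2.5 M NaCl) and 222 µl of isopropanol to reach 51%. Below that, dispense 234 µl and 341 µl to reach 54.5%.
3. Verify yields in spare wells, because small dispensing errors shift recovery sharply.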